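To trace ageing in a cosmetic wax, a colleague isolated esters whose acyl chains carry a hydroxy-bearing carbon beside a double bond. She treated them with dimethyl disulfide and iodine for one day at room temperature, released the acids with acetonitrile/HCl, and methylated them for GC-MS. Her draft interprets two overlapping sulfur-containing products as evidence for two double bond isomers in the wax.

That conclusion does not follow, because a single allylic alcohol can yield both products. Her first step should have formed mainly the normal bis(methylthio) adduct. Adducts of isolated double bonds survive acid hydrolysis, but this one is destroyed, leaving mostly two mono(methylthio) alkenes with sulfur at opposite ends of the allylic unit. Tris(methylthio) compounds and dienes are lesser products.

Acetylating first would not help. Allylic acetates give mainly that same pair directly, with tris products still minor after four days.

She should examine spectra across the overlap for ions at 86 plus the mass of each flanking group. These locate the three-carbon unit. She should then hydrogenate untreated wax esters over Adams' catalyst, and only afterwards hydrolyze, acetylate and methylate them. Alpha-cleavage ions will show which end carried oxygen, and the double bond belongs between the other two carbons.

Evidence across different lipids is limited, so she should also run a known allylic alcohol before and after her hydrolysis step.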